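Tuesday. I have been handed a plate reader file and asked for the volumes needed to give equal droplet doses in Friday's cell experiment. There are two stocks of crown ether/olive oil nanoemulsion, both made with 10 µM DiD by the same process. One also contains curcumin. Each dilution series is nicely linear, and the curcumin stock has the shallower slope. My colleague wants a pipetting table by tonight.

Most people would scale up the dimmer stock until fluorescence matched. But curcumin dims DiD within shared droplets, however distant their spectra, so I could overdose those cells. I'll set volumes by fluorine NMR instead. At equal fluorine content, I'll calculate (loaded − blank)/(drug-free − blank), expecting less than 1, and calibrate each stock separately. For future batches I'll try DiR, which curcumin essentially spares. That evidence is slim, so I'll require a matched pair to give a ratio of 1 within batch variation.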